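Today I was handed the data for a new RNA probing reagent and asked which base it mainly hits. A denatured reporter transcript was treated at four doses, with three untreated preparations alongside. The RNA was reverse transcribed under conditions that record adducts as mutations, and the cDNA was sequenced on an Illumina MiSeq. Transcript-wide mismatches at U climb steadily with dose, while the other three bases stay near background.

Should I distrust a rise at U? I would in R9.4.1/Guppy direct RNA reads, where U calls are already fragile and can absorb the extra errors from a modified C. There I would need to rank individual positions against their controls.

But these are MiSeq reads of cDNA. No modified RNA passed through a pore, and reverse transcriptase misincorporates mainly opposite the adduct itself. I'll pool mismatches / (matches + mismatches) by reference base, subtract the untreated rates and plot against dose. I'll report U as the main detected target.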